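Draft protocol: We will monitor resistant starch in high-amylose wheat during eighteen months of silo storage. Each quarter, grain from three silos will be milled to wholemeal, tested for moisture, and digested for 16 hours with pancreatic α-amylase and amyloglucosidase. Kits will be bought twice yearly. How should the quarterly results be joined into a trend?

Comments: Reagent purchases here advance in step with time. Biological products with matching labels can differ in unmeasured ways, so restocking can put a step in any series. Lactoferrin products with similar iron binding, for example, inhibit yeasts very unequally, probably owing to protein fragments. Here, new amylase could mimic a storage gain or loss.

A lot change alone can double wheat wholemeal readings without disturbing kit controls or purified starch. The factor varies by flour, so normalising to one reference is unsafe.

1. Reserve one recorded α-amylase lot, and freeze portions of every sample.
2. Include normal and high-amylose reference wholemeals in each run.
3. Before any switch, run identical flours with both lots several times.
4. Apply a common correction only if the factors agree across flours. Otherwise, reassay the retained samples together.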